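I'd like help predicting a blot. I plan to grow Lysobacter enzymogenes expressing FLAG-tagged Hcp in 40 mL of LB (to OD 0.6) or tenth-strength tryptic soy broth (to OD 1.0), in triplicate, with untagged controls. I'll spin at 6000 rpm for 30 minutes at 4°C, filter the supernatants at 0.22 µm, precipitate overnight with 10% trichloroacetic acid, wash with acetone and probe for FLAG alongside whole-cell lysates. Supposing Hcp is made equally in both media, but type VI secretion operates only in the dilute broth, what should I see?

I'll start with where the protein ends up. Hcp forms the tube that the type VI apparatus expels, so active secretion should release some into the medium while leaving plenty inside the cells. It is soluble, passes a 0.22 µm filter and should be recovered by overnight acid precipitation.

My main question is whether burst cells could supply that band, particularly since the dilute culture at OD 1.0 is probably nearer stationary phase. Precipitation concentrates leaked protein too: roughly 1% lysis in 40 mL would release the contents of 0.4 mL of culture, which could be detectable. But to mimic or erase the contrast, leakage would have to rival active export. These cultures are harvested at modest density, a cold 6000 rpm spin is gentle, and filtration removes remaining cells before the acid can break them. I would therefore expect leakage to give a faint background at most. Probing for a cytoplasmic protein such as RNA polymerase would confirm that.

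So I predict a FLAG band of similar strength in the tagged whole-cell lysates from both media, at roughly 18 to 20 kDa for a typical Hcp, perhaps slightly weaker in the dilute broth if much is exported. The dilute-broth supernatants should show a clear band of the same size, while the LB supernatants should show little or none. Untagged controls should lack that band in every fraction. I would load by cell equivalents, since the dilute culture contains about 1.7 times as much biomass by OD.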